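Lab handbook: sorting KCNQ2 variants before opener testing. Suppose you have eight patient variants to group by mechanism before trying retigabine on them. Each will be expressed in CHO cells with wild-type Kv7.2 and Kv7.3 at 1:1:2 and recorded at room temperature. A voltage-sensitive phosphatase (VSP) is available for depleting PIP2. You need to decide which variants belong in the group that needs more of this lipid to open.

The natural first move is to pick out the variants whose currents decay fastest. That would miss A337T and A337G, which in this system need extra PIP2 but decay about three to five times more slowly than wild type.

1. Measure current in pA/pF at +40 mV for every variant and wild type, with and without PIP5K. This step matters most, because raising PIP2 synthesis exposes a shortfall that normalized traces hide.
2. Confirm that wild-type current rises, by around half, to show that the kinase works.
3. Activate VSP for 10 seconds at +100 mV, then record for 30 seconds at −20 mV. Log decay and recovery separately, since speed need not track requirement.
4. Examine trafficking and conduction when low current is poorly rescued. Even a pore mutant mixed with wild type can improve somewhat.
5. Assign groups using both measurements. Slow decay with normal basal current and little PIP5K gain still fits tighter binding. File a slow variant that starts low and catches up under greater PIP2 requirement with a slowed response, without an affinity rank.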